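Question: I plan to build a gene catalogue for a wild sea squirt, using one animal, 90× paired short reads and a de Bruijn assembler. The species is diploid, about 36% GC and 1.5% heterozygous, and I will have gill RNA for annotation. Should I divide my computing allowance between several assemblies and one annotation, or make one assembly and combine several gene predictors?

Best answer: Every later step will inherit one program's decisions about which similar sequences belong to the same place. When the source holds two unequal copies, those decisions can fail wholesale, probably because the copies come out as separate fragments. Tools downstream then accept each fragment as real.

Your animal's two chromosome sets supply those copies. Several predictors could agree on the same surplus genes, and none could recover an omitted one.

In heterozygous nematode data, a slight change of setting can shatter an assembly, making it about half again too long even as real sequence disappears. For a sea squirt that is a suspicion, but it is reason enough to take your first option and check.

Get haploid size and heterozygosity from raw k-mers, then assemble at several neighbouring settings. Be wary of any result that is much shorter at a 1 kb cutoff than at 200 bp. Map the reads to each, remove duplicates, and measure depth and SNPs per base. Extra length with both measures below expectation points to expansion, while local excesses of both suggest collapse. Annotate the contiguous assembly closest to the k-mer estimates.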